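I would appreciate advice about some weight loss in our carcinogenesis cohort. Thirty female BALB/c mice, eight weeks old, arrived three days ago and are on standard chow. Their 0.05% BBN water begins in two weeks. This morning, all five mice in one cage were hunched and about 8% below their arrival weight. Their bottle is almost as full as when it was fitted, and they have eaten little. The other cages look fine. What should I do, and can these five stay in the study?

The usual approach is to treat this as a husbandry problem and check the water. Its weakness appears in BALB/c females that have spent weeks on BBN, where weight loss despite normal drinking most likely means carcinoma of the renal pelvis or ureter. Your mice have not had any BBN yet, so that explanation is excluded. A whole cage declining beside a full bottle points to dehydration, and the usual approach is right.

1. Replace the bottle now, and confirm that the sipper flows and is within reach. Test the other cages too.

2. Put water gel and moistened chow on the cage floor. Ask the veterinary staff to assess the mice today and give fluids if needed.

3. Weigh them daily. Expect clear improvement within a day or two, and have the vet look for other illness if they fail to recover.

4. Record the incident and take fresh baseline weights before dosing.

If all five regain their weight and the vet is satisfied, they can start with the others.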